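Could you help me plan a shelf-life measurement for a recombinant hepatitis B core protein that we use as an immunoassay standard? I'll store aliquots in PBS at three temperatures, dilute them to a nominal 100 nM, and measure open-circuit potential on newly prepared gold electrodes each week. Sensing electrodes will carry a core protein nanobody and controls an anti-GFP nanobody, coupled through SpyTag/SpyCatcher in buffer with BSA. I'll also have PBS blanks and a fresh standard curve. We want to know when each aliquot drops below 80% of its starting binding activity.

The usual plan would be to confirm flat blanks, subtract the control and follow the difference over time, but part of that difference can come from the control itself. Nontarget proteins raise the potential of this anti-GFP surface despite BSA, even when they appear to wash off. PBS blanks contain nothing that would provoke the rise.

Viral protein binding lowers the sensing potential, sometimes by only about 10 mV at 100 nM. Subtracting an unshared rise of a few millivolts therefore adds substantial apparent binding. An aliquot that has lost activity still contains protein, so it could look better preserved than it is.

Build the following into every time point:

1. Couple the electrodes a day ahead, and rinse them in coupling buffer followed by 1× PBS.
2. Keep sensing and control electrodes in 10 nM lysozyme in 1× PBS overnight at 4 °C. This suppresses the control shift and leaves the sensors responsive to target.
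3. Wash in 1× PBS and incubate for 15 minutes in a 1× PBS blank. Wash and record baselines in 0.001× PBS.
4. Apply standards or stored aliquots in 1× PBS for 15 minutes at room temperature, with mixing every 5 minutes. Wash and measure in 0.001× PBS.
5. Examine the individual electrode responses before taking differences. Include an unrelated protein on sensing electrodes, where you should see little response after conditioning.
6. Count a response as detected only if it lies more than three standard deviations beyond the mean control response.
7. Convert the net responses to active concentrations with that week's standard curve, measured on electrodes conditioned the same way, and divide by the starting active concentration.

Plot the remaining fraction against storage time for each temperature, and take the shelf life from where the fitted decline crosses 80%.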